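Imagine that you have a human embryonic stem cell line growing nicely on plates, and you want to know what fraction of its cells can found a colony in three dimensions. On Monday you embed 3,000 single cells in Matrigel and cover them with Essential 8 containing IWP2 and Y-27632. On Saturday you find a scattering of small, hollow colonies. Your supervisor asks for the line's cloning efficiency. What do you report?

Hold that number back, because it probably undersells your line. We learn from flat cultures that a ROCK inhibitor keeps dissociated cells alive. But spread them thinly through a gel in Essential 8, which has no albumin, and many die despite it. Give them albumin and the inhibitor together, and survival rises to roughly what you would get with 10% CloneR. Albumin might carry lipids or limit oxidative damage, although neither explanation is established here.

So seed again. Dissolve 100 milligrams of human or bovine serum albumin in 10 millilitres of Essential 8, which makes 1%, and filter it. Add Y-27632 to 10 micromolar, and IWP2 to 2 micromolar to hold back mesoderm. Suspend your cells in that, mix one to one with Matrigel, let it set, and cover with the same medium. You can drop the albumin after 24 hours. On day five, divide colonies by cells seeded and multiply by a hundred.

The evidence is thin and other labs have had mixed results, so run triplicates with inhibitor alone, albumin alone, both, and CloneR before you report anything.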